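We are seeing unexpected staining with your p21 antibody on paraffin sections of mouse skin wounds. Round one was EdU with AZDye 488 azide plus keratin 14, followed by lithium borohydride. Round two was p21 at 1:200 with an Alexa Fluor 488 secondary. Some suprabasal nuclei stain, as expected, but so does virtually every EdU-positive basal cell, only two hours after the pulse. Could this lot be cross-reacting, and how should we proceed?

The likeliest explanation is residual EdU signal from round one, rather than a cross-reacting lot. Lithium borohydride bleaches Alexa Fluor 488 on antibodies well, but EdU clicked with AZDye 488 can stay bright in paraffin sections even after repeated treatment. The two share a channel, so EdU-labeled nuclei then look p21 positive. Also, p21 is normally degraded during S phase, so few cells labeled two hours earlier should be strongly positive.

I would proceed as follows:

1. Check any image taken after bleaching but before round two, using comparable exposure and display settings. Green basal nuclei there confirm carryover. If you have none, repeat round one and the bleach on a spare section, then image at your p21 exposure.
2. Stain an adjacent section for p21 at 1:200 with the same retrieval, omitting the click reaction. Include a secondary-only control. If the suprabasal staining remains and the widespread basal signal disappears, the antibody is behaving as expected.
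3. Move p21 to an Alexa Fluor 647 secondary, provided that channel is clear of keratin 14 signal. This is the most dependable fix. Bleaching leaves antibodies in place, so use different host species for the two primaries, although redetected keratin 14 would look cytoplasmic.
4. If both must stay in green, stain and image p21 first, bleach for 15 minutes with freshly prepared 1 mg/mL lithium borohydride, confirm that the nuclei are dark, and perform the click reaction last. Prior bleaching does not noticeably impair it. The solid loses activity with moisture exposure, so an old bottle may need replacing if p21 won't fade. Extra bleaching is unlikely to rescue your current order, so reserve green for EdU once you have clicked.

Your existing round one images remain usable, as should p21 scores in EdU-negative nuclei, but please do not score double-positive cells from this run.

If widespread basal nuclear staining persists without the click reaction and the secondary-only control is clean, titrate to 1:400 and 1:800 and compare another lot or p21 knockout tissue if available. At that point, send us the lot number and control images so we can investigate.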